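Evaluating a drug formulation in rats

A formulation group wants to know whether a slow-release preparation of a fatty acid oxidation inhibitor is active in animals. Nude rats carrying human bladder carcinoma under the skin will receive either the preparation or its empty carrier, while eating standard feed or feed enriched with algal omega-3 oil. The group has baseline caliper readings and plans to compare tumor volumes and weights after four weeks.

Make the amount of living carcinoma in whole tissue sections the primary endpoint, and record that choice before dosing. In xenografts on a fish-oil-rich diet, inhibiting the fatty acid oxidation enzyme ACOX1 can deplete cancer cells without measurable shrinkage. Fluid, necrosis and possibly stroma appear to fill the space. The evidence is limited and may not extend to these rats, but a similar response would make an active formulation look inert.

Use calipers for randomization, growth curves and humane limits, and collect every group after the same treatment period. Photograph and weigh each tumor, halve it, drain it in a standard way and weigh it again. The difference is its fluid content.

Gently fix complete cross-sections, embed them in paraffin and cut at least three evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, and locate necrosis on adjacent H&E sections. Scan each section entirely, since choosing well-preserved fields passes over the places where the drug worked.

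Analyze coded images with fixed thresholds, excluding skin. Accept only keratin-positive cells that have intact nuclei and lie outside necrosis, because debris can still stain. Score vimentin-positive, keratin-negative stroma separately. Then calculate one value per rat:

Viable fraction = viable cancer-cell area ÷ total tissue area

Viable burden = viable fraction × drained weight

Total tissue includes necrosis and stroma but omits tears and drained cavities. Report fraction and weight alongside burden. Compare formulation with carrier within each diet, and test the diet-by-drug interaction on log burden.

Finally, check the scoring against manual annotations in every group, and tally lost tissue, since the best responders may tear most. If burden and size disagree, see whether fluid, necrosis or stroma explains the gap. If composition is similar throughout, size and weight are adequate. A carcinoma that loses keratin requires a human-specific marker instead.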